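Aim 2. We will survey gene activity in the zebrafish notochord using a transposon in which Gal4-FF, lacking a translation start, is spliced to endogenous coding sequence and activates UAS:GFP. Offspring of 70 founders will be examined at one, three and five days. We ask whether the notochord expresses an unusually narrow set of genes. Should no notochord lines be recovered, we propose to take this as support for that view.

Reviewer's comment: This aim reads meaning into silence, using a sensor that has been made less sensitive on purpose. The sensor is also expressed only at endogenous levels, joined to part of another protein. In such circumstances genuine positives probably go unseen, and a limit of the instrument is mistaken for a property of the tissue.

Gal4-FF is that sensor. A small screen with it in this configuration can recover no lines in any organ, so the proposed result could arise whatever the notochord expresses. The bias favours the applicants' hypothesis. Even a good vector would give only about ten lines across the whole animal, too few to make absence from one tissue informative.

I recommend recasting the aim as line discovery and adopting Gal4-VP16. If toxicity motivated the present choice, the applicants should know that it is a problem of overexpression, and has not been evident in incrosses of very bright trap lines. Any attenuated alternative should have to qualify before founders are raised. Inject it and Gal4-VP16 in parallel, at about 25 pg of plasmid with and without 25 pg of transposase mRNA, and compare three-day embryos under identical imaging conditions. The proposal should state that a dimmer result will trigger redesign.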